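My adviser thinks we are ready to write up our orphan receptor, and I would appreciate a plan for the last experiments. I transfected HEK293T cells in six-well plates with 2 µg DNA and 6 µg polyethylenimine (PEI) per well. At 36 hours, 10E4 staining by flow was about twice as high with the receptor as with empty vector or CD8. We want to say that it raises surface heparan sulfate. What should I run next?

Find out first whether the receptor wells went up or the others went down. PEI triggers uptake of heparan sulfate proteoglycans. If your controls lost half their signal and the receptor prevented that, you would see this doubling even with 6 µg in every well. There is only narrow evidence for such protection, but it is easy to check.

1. Set up seven conditions: your three plasmids with Lipofectamine, the same three with PEI, and untreated cells. Lift them all with EDTA at 36 hours and stain.
2. Compare both empty-vector samples with untreated cells. Lipofectamine becomes your primary test provided it leaves 10E4 unchanged. If it shifts the signal, try electroporation.
3. Verify similar surface receptor levels using an antibody that does not bind heparan sulfate.
4. Take receptor-to-vector ratios of background-subtracted medians. Subtract the lipid log ratio from the PEI log ratio, and obtain a confidence interval from independent transfections.

Write "raises" if the receptor outstains controls and untreated cells under both reagents. If it only brings PEI-treated cells nearer to normal, write "appears to limit PEI-induced loss."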